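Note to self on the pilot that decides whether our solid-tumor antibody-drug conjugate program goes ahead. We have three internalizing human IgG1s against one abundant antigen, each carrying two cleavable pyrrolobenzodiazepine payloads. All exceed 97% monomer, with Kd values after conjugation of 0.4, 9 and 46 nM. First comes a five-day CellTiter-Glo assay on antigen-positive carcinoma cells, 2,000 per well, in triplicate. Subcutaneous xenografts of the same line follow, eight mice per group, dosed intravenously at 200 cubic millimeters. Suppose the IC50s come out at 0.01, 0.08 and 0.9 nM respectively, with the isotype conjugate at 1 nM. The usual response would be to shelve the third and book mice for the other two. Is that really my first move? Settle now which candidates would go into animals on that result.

The third conjugate looks untargeted, at 0.9 nM against 1 nM for the isotype. Is it defective? Monomer content and payload loading are comparable, it internalizes, and its binding was measured after conjugation. Simple binding at each IC50 gives occupancies of roughly 2.4%, 0.9% and 1.9%. So the ranking is about what affinity alone predicts, with the third's expected potency landing where five days of nonspecific exposure kills anyway. The assay cannot show its targeting, but doesn't exclude it.

Would tighter binding keep helping in a tumor? With very weak binding, antibody washes out before it is internalized. With very tight binding, it is captured and consumed by the first cells beside each vessel. A well rewards capture and never tests penetration, because every cell is bathed in drug.

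My case has abundant antigen, internalization, established tumors and a payload whose toxicity keeps doses low, probably well below saturation. All of these favor trapping near vessels. The 0.4 nM conjugate risks overkilling a thin cuff of cells, whereas the 46 nM one could travel farther and still deliver enough, since little pyrrolobenzodiazepine is needed per cell.

Could 46 nM simply be too weak? It could, and 9 nM may be the best compromise. But the tie with the isotype need not carry over to mice, where unbound conjugate clears and antigen binding can provide retention. Shelving the third would discard a plausible winner using an assay blind to its main advantage, in a pilot that decides the whole program. Keeping it costs eight mice.

I'll put all three into animals at the same tolerated dose, with an isotype conjugate arm alongside vehicle to show whether any response depends on antigen. I'm confident in that allocation, though unsure which candidate will win.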